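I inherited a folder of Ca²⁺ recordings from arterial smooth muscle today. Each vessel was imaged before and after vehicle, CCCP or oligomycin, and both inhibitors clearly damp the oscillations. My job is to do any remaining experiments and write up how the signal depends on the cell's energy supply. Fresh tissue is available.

What catches my eye is that the whole energy argument rests on oligomycin doing only one thing. Blocking ATP synthase also leaves the respiratory chain reduced, which favours reactive oxygen species (ROS), and these can suppress IP₃ receptor-dependent oscillations. Some or even most of its effect could be oxidative.

My priority is therefore six groups: vehicle, 1 µM oligomycin for 20 minutes and 1 µM CCCP, each with and without the mitochondrial antioxidant MitoTEMPO at 10 µM. I will image every vessel before and after treatment.

I will fit an asymmetric least squares baseline to each cell's F/F₀ trace and divide by it, keeping spike amplitude, frequency and the slow plateau as separate measures. A steady plateau would argue against reduced Ca²⁺ entry. Inhibition is 1 − after/before, and I will compare it directly with and without antioxidant, using one value per animal and Welch's test for unpaired groups.

I need total ROS as well as superoxide, which alone could miss the increase. Pyocyanin will be my positive control and N-acetylcysteine my negative. TMRE should confirm that only CCCP depolarizes mitochondria. If I can uncage IP₃, release that survives oligomycin but falls with added CCCP would support separate mechanisms.

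If MitoTEMPO protects only against oligomycin, ROS contribute there, and CCCP probably works through depolarization. Protection against both would suggest a common oxidative cause. For any leftover inhibition, I must check that ROS stayed down and measure ATP. Should oligomycin do nothing this time, I will combine the drugs, because CCCP can drain ATP by reversing the synthase.

Support for this mechanism is thin, coming from unpressurized arteries at room temperature without ATP measurements, and other groups' findings are mixed. I have to establish how much rescue our vessels show before I write.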